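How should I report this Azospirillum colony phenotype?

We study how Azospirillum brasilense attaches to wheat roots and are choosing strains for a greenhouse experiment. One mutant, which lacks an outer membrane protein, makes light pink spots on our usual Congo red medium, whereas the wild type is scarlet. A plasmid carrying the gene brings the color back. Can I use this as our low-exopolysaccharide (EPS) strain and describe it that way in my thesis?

For now, you can only describe its appearance. Congo red is toxic, and an amount that the wild type tolerates may hold back a strain with a faulty outer membrane. A sparse spot can look pink even when each cell makes normal EPS. Your plasmid would correct either problem, so it cannot tell you which you have.

Start by spotting the wild type, mutant, plasmid-rescued strain and an established EPS-deficient strain on your medium with and without dye. Judge how well they grow apart from how red they get.

Next comes the essential count, since crowded spots can look fine after most cells have died. Spread a tenfold dilution series on 1.5% agar with and without Congo red, using three replicates, and work out colony-forming units (CFU):

Plating efficiency = (CFU/mL with dye) / (CFU/mL without dye)

Fold sensitivity = wild-type efficiency / mutant efficiency

A mutant whose growth and efficiency are unaffected is unlikely to be pale from toxicity.

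Just as important, look at EPS another way. Try 50 µg/mL calcofluor white and 20 µg/mL trypan blue in separate 0.5% agar plates. Those are Myxococcus xanthus starting conditions, so keep your own medium and incubation, and reduce either dye if it slows growth. Make sure your wild type stains clearly and your negative control barely does.

Should the mutant prove sensitive, probe its permeability with several compounds. Greater susceptibility than the wild type to bulky or hydrophobic antibiotics such as vancomycin and rifampin, with no change for small ones such as ampicillin, points to a leaky outer membrane.

Call the strain low in EPS if several stains are weaker at comparable growth. If survival drops and the other stains look normal, call it Congo red sensitive with no detectable EPS defect, remembering that plates can miss small changes. It could also have both defects. The evidence for this effect is narrow and comes from another species, so let your own counts decide.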